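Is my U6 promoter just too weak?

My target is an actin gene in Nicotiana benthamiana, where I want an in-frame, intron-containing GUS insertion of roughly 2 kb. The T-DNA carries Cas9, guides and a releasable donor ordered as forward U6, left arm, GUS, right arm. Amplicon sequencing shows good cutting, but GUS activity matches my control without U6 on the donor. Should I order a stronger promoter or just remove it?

A flat signal from that layout does not show that U6 is weak. The same promoter can go from no benefit to a severalfold boost when it sits past the right arm and faces back toward the insert. Clone that version before replacing U6, and avoid defaulting to your control, which might never give you a stable line.

Assay the three donors side by side on at least three separate occasions, holding nuclease and guides constant. Rank them by day-two GUS activity divided by control activity. Support for the right end is still limited, so follow your ranking.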